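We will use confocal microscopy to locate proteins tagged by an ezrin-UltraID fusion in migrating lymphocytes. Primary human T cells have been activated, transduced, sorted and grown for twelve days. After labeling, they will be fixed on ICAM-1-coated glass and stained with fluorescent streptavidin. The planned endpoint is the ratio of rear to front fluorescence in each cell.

Labeling will start at 500 µM biotin for 16 hours at 37°C in normal medium, without prior biotin starvation. The cell-line recipe of 50 µM for 10 minutes can fail in these cells, leaving images dominated by endogenous biotinylated proteins. Because the higher settings are provisional, we will check both doses at 2 and 16 hours, washing thoroughly before staining. Ratios will be calculated at the mildest condition distinguishable from no-added-biotin and inert-fusion controls that leaves cell health and activation unchanged. Images will represent labeling accumulated over hours.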